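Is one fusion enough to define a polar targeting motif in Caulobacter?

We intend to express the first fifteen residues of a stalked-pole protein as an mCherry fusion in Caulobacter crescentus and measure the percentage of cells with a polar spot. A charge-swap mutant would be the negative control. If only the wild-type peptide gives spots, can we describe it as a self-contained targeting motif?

That outcome would show that the mutated residue matters, while leaving open whether mCherry helps. In liquid cultures of E. coli, the plasmid-expressed peptide TlsN forms polar foci with mCherry and passes your kind of mutant control, yet it barely forms any with monomeric superfolder GFP (sfGFP). The effect isn't established in Caulobacter, but I wouldn't assume you are exempt.

Start by putting your peptide on monomeric sfGFP, which has arginine at position 206. Alongside it, run two dimerizing versions, R206A and N149Y, each of which brings TlsN foci back. Hold the linker, vector and induction constant.

Score the percentage of cells with spots under conditions where your whole protein, on the monomeric tag, finds the stalked pole. Verify that the free tags are diffuse, and that the fusions are undegraded and comparably expressed, before you put a difference down to dimerization.

If spots appear only with the two dimerizing versions, write "sufficient when dimerized." Reserve "self-contained" for a peptide that also gets there on the monomeric tag.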